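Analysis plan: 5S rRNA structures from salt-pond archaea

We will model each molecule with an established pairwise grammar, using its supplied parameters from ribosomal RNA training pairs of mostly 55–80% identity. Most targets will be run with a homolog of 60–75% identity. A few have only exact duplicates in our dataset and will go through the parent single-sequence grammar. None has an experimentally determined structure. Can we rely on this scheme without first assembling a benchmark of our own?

Yes. The chosen homologs lie within the range where pairwise folding is known to help with 5S rRNA. Relative to folding alone, such partners raise both sensitivity (the fraction of true pairs found) and positive predictive value (the fraction of called pairs that are true) by something like 20 points.

The scheme also avoids the input that causes trouble. Running the leftover targets against their duplicates would make the processing uniform, but it would inflate the pair count by about a fifth and cost around 10 points of positive predictive value, with sensitivity no better. A local trial would be needed to justify using those duplicates. Leaving them out requires none.

For each target, we will record the partner and its percent identity, fold the two together, and retain the target's structure. Targets having nothing but duplicates will be folded individually, and the results table will state which grammar produced each model. The analysis will proceed on this basis without a preliminary benchmark.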